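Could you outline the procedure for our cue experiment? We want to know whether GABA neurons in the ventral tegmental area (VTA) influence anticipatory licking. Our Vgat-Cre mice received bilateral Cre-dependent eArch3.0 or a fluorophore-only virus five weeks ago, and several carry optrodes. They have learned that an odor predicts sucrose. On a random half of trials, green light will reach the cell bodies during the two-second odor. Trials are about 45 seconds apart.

Data like yours arise when light drives Arch to pump protons out of a neuron, hyperpolarizing it and reducing firing during the cue. Interleaved unlit trials show what the same animal does without that interruption.

Trouble arises when VTA GABA cell bodies need continuous suppression for minutes. Arch's effect can weaken within the first minute, which makes eNpHR3.0 preferable for long illumination. Your light lasts two seconds, with a long dark interval afterward, so go ahead with the mice you have.

1. Measure your light output and choose a power that reliably reduces firing, keeping it low to limit heating. Give the fluorophore-only mice identical power and timing.

2. In the optrode animals, deliver one-second pulses ten seconds apart. Count a unit as responsive when its firing decrease exceeds 95% of the differences produced by shuffling light-on and light-off bins.

3. Record those units during the task. Express remaining activity as 100 × firing during lit odors / firing during unlit odors. Experience with these opsins differs among labs, so use this value to confirm suppression on your own rig.

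4. Inspect firing just after the light ends, particularly if your licking window extends past the odor. Rebound could affect behavior in that period.

5. Run the randomized sessions, counting anticipatory licks in a window chosen beforehand. For each mouse, subtract the mean lick rate on unlit trials from the mean on lit trials.

6. Compare these differences between the Arch and control groups, treating the mouse as the unit of analysis. Report the effect with its confidence interval.

A change beyond that seen in controls supports a contribution of these neurons to anticipatory licking. You do not need a half-hour persistence test, because your conclusion rests only on suppression during each brief cue.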